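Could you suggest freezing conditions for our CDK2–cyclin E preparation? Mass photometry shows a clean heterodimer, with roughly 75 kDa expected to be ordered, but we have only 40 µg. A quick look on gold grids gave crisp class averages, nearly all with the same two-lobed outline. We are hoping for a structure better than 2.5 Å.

Those matching averages suggest one dominant orientation, which will smear your map. Tilting a single view by 30° fills only half of Fourier space, so correct the sample first.

Refreeze at 0.4 mg/mL with 200 µM of the 21-residue, lysine-rich additive peptide that resembles the start of cyclin B1. This can put your target within reach without the extra protein that detergent often requires. Support is still slim, so freeze peptide-free grids too. Refine at least 500 movies from each in 3D, and proceed only when views are widespread and the density is free of streaks.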